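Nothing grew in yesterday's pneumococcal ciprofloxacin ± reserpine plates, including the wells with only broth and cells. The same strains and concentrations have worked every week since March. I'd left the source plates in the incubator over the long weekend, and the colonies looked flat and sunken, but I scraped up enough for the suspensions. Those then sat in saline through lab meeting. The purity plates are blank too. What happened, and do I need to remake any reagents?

Your inoculum was almost certainly dead, and there is no reason to remake the ciprofloxacin or reserpine. Pneumococci autolyse once they stop growing, so after a long weekend those flat, sunken colonies would have been mostly debris, which still gives a convincing turbidity. Standing in saline probably finished off any survivors. The blank purity plates point the same way, since they depend on neither drug.

For the repeat:

1. Streak from frozen stocks onto blood agar, as the old plates are unlikely to be recoverable. Incubate at 35 to 37 °C in 5% CO2.
2. Subculture once and use colonies at 18 to 20 hours.
3. Have the drug plates ready before making the 0.5 McFarland suspensions, then dilute and inoculate within 15 minutes, aiming for about 5 × 10^5 CFU/mL in the wells.
4. Include your usual growth, reserpine-only and purity controls, plus ATCC 49619 if you have it. To check viability, dilute 10 µL from a freshly inoculated growth control into 10 mL and plate 100 µL, expecting about 50 colonies.

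If the fresh streaks also fail, check the incubator's temperature and CO2 and try another batch of agar. Suspect the broth or lysed blood only if the purity plates grow while the control wells stay clear. After future long weekends, allow two days to start again from the freezer.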